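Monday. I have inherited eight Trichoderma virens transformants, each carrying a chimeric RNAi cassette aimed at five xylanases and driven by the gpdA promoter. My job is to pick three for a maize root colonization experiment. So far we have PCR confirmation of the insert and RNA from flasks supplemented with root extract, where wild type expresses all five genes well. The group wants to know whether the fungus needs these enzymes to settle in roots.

The flask RNA is tempting, but it only describes flasks. A constitutive cassette can silence a gene there and leave it at or above wild-type levels in a plant, perhaps because family members regulate each other. Adding extract doesn't fix that. The evidence is thin and comes from pathogens, so I need to look in our own roots.

First I'll follow wild type on maize to find early and established stages covering each gene's induction. Then I'll inoculate all eight candidates, wild type and an empty-vector strain, with three biological replicates per stage.

Each xylanase, including untargeted paralogs, gets its own assay, with primers outside the cassette fragments. My ΔCq will be target Cq minus the mean of stable, fungus-specific references. Subtracting the ΔCq of wild type in roots that day gives ΔΔCq, and expression is 2^(−ΔΔCq) if efficiencies are near 100%.

I'll choose gene by gene, since an average could bury an overshoot. If one gene escapes in all eight, we rebuild the cassette or narrow the question.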